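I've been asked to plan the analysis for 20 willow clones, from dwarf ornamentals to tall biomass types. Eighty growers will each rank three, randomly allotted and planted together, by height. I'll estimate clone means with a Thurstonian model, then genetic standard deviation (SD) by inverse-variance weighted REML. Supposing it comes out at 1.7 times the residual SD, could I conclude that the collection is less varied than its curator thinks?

Differences in soil between growers are the obvious worry, but each ranking is made within one site, so general fertility cancels.

What bothers me more is that I'm recovering distances from wins and losses. Such data reveal the size of a gap only through how often the weaker side wins. Anything that nearly always wins or loses is placed very imprecisely, so weighting by precision all but removes both ends of the distribution.

Each clone gets just 12 appearances. The dwarfs could come last in all of them, and the tallest willows first. My SD would then mostly describe the middling clones, and I could call the collection narrow because its extremes were so distinct.

So 1.7 wouldn't justify that conclusion. Two-stage analysis of rankings tends to understate genetic SD when the true ratio is around two or more and replication is thin. About 30 replicates per entry generally suffice below two, and over 100 may be needed above it. Those figures come from simulated crop trials, so I'll simulate this layout at true ratios of 1.5, 2, 3 and 4, convert to ranks and rerun both stages, counting failed fits. If the larger ratios often return something like 1.7, I'll keep every clone and either ask for more growers or report only the order.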